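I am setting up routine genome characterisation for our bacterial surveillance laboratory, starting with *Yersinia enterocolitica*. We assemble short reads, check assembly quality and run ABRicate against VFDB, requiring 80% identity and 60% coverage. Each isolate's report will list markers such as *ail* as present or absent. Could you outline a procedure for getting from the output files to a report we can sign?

Allow "absent" on a report only after the search has found that marker in a known carrier of the same species and annotation has confirmed the negative.

With your settings, the screen can miss *ail* in every *Y. enterocolitica* genome that has it. The output looks convincing because other virulence genes still appear, and even a *Y. pseudotuberculosis* control can return its *ail*. Neither shows that your negatives are real.

1. Record your installed database version and read the *ail* entry's header to learn its source species. Another species' version may be too divergent to pass your cutoff.
2. Put a confirmed *ail* carrier of biotype 2/3 or 4 through the exact production pipeline. This is the deciding check, because if it fails, the screen's *ail* negatives tell you nothing.
3. Annotate samples and controls with Bakta, and extract the candidate genes. You can also search directly with a *Y. enterocolitica* reference.
4. Align the candidates to that reference, since OmpX and related proteins can be labelled similarly. Choose thresholds that accept known carriers and reject known non-carriers. Simply relaxing them risks counting the wrong gene.
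5. Check agreement with sequence type and other markers. Biotypes 2–5 usually have *ail*, *ystA* and a virulence plasmid, although the plasmid can be lost in culture. Biotype 1A usually lacks these and has *ystB*. Review any *ail*-negative isolate with *ystA* or virulence plasmid genes.
6. Pending validation, write, "Carriage of *ail* is undetermined because this screen can miss it in this species." Afterwards, give confirmed calls, methods, database version, thresholds and control results. Never assign biotype or harmlessness from *ail* alone.

The evidence covers one gene, database version and threshold pair, and divergence has not been directly tested as the cause. Annotation is the demonstrated remedy, while the other checks are precautions. A screen that includes a same-species reference and passes its controls may prove adequate for routine use.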